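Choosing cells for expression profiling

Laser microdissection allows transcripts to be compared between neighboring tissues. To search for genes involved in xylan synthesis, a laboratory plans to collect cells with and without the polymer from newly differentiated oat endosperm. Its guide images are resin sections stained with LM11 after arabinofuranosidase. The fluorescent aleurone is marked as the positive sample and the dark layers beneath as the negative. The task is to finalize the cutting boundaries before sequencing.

Redraw the guide from alkali-treated sections before collecting any cells. The proposed negative tissue contains xylan that the enzyme fails to expose, most likely because acetyl groups remain. Sequencing as planned would compare two xylan-containing tissues, and biosynthetic genes active in both could be discarded.

Use spare resin sections, keeping the RNA material separate. Give them 30 minutes in 2 M urea and a thorough PBS wash. Follow with room-temperature NaOH, initially 0.1 M for 30–60 minutes, and settle on the least treatment that yields a stable signal from intact tissue. Wash out the alkali, block with 1% BSA and repeat the LM11 staining. Photograph enzyme-only neighbors under matching conditions, and include xylanase and wheat arabinoxylan competition controls.

Expect the three or four subaleurone layers to turn positive, but confirm this in your cultivar, since the supporting evidence is qualitative. If no negative region remains, abandon the presence-versus-absence design and consider following expression through development. Bright and dim regions are no substitute, because fluorescence does not measure xylan abundance.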